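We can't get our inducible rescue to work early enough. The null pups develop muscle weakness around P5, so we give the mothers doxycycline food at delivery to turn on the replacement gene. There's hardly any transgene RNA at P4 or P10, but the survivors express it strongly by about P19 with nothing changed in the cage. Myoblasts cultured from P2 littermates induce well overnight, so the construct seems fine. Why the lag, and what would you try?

The pups are probably getting too little doxycycline through the milk. They start eating the medicated food themselves at around P14 to P17, which fits the strong expression by P19, and your myoblasts show that neonatal cells can respond when the drug reaches them.

I would inject each pup at P0 with 100 mg/kg intraperitoneally and keep the mothers on 625 mg/kg food. Give 10 µL/g of fresh, sterile 10 mg/mL doxycycline in saline with a 30G or finer needle, pausing before withdrawing to limit leakage. One injection may not sustain a rescue. If expression fades, try 25 mg/kg daily (10 µL/g of 2.5 mg/mL, subcutaneously) until they are eating well. The solution is acidic, so watch the skin and weight gain, and switch to oral dosing if it irritates.

Because protein needs time to accumulate before P5, I would also start the mothers' food around E14 to E16, as doxycycline crosses the placenta. Skip this if you need strictly postnatal rescue, and expect some risk to teeth and bone. Richer food or injecting the mothers still relies on milk.

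The best dose for muscle is uncertain, so test first in healthy transgene carriers, comparing milk alone with the P0 injection and with 10, 25 and 50 mg/kg daily. Measure muscle RNA and protein after 48 hours and at P5. If direct dosing fails too, check rtTA in neonatal muscle, since a driver that matures late could still work in culture. That would call for an earlier driver or neonatal AAV9 delivery.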